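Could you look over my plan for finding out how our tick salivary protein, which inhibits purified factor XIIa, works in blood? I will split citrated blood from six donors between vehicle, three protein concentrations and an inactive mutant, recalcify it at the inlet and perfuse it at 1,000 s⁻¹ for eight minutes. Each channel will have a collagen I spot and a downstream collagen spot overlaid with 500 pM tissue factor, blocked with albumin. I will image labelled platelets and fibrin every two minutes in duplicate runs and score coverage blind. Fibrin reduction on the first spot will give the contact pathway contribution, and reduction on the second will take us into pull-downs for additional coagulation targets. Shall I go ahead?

The weak point is the step from less fibrin on the second spot to an additional target. Tissue factor bypasses factor XII in a clotting tube when it is strong enough to dominate thrombin generation. On a spot under flow, that is less certain, because the coating concentration does not tell you how much remains active, and accumulating platelets cover the surface and make further growth more dependent on the intrinsic pathway. Your blood also reaches that spot after recalcification and passage over tubing and a growing collagen thrombus, all without a separate contact inhibitor. Factor XIa, thrombin and activated platelets generated upstream can therefore contribute downstream.

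A perfectly selective XIIa inhibitor could thus reduce fibrin on both spots, although labs report mixed results on tissue factor surfaces. I cannot predict the size of that effect, but it is plausible enough to risk sending you into pull-downs for a target that does not exist. The inactive mutant would not resolve this, since it would lose the effect under either explanation. Reversing the spots would be worse, as tissue factor-driven thrombin would wash over your contact pathway readout.

The other concerns look manageable. Splitting each donor's blood handles donor variation, the mutant addresses nonspecific protein effects, and blind scoring limits bias. Platelet imaging should reveal a gross adhesion defect masquerading as anticoagulation. Fibrin may form late on collagen alone at this shear, but your vehicle time course will show whether there is enough to inhibit.

Go ahead, but add a pair of conditions for each donor: a selective factor XIIa-blocking antibody at a saturating concentration, alone and with your highest protein dose. The antibody alone shows how much fibrin on each spot depends on XIIa. Start the pull-downs only if your protein reduces fibrin on the tissue factor spot beyond that level.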